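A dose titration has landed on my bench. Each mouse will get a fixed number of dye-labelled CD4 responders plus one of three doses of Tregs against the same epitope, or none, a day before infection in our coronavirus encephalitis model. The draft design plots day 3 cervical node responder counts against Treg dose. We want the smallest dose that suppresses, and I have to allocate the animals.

An effective dose could look stimulatory on that plot. These Tregs boost day 3 node counts and dye dilution while cutting responder numbers in spleen and brain, and adding doses won't expose that.

I'll allocate every dose, including zero, across days 3, 4 and 5. I'll measure absolute responder numbers in all three organs, leaving out transferred Tregs, and read division in node and spleen. Then I'll choose the lowest dose that keeps spleen and brain counts down and curbs node division on days 4 and 5.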